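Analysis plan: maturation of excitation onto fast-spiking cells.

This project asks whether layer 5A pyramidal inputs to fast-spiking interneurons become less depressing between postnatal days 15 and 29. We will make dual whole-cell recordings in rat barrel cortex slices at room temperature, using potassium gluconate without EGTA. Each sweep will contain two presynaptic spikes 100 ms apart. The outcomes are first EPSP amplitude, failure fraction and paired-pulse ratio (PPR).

Ages should be compared at matched times after pyramidal break-in, with early and plateau values kept separate. At this connection, presynaptic dialysis appears to increase release even without chelator. EPSPs nearly double over 20–30 minutes as failures and PPR decline. Whole-recording averages would therefore mix maturation with dialysis and could conceal facilitation in older animals.

1. We will log each cell's break-in separately. Time spent searching for a partner counts as dialysis, so connections found late will contribute no early value.

2. At both ages, we will follow untreated pairs for 50 minutes, with one sweep every eight seconds. The stability of layer 2/3 inputs to fast-spiking cells cannot be assumed for layer 5A.

3. Amplitudes will be averaged in five-sweep bins and normalised to the final ten minutes to identify the plateau. Failure fraction and PPR, defined as mean EPSP2 divided by mean EPSP1, will be compared early and late within pairs. Initially unreliable connections will be examined separately, since reliable ones leave little room for failures to fall.

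4. Because postsynaptic changes can also affect these outcomes, we will test the source directly. After holding an interneuron for at least 45 minutes, we will patch a new connected pyramidal cell. Separate recordings will replace the interneuron. We expect only a new pyramidal cell to restart growth, although the existing evidence is sparse. We will not attribute drift to a particular molecule, since loss of a calcium buffer remains a hypothesis.

5. The early window will cover the first ten minutes of presynaptic dialysis. The plateau window will comprise 50–100 sweeps after minute 30, confirmed to be flat. An access resistance change exceeding 15% will exclude a recording.

6. We will report the age difference in each window and check that it holds in both. Early values will serve as our best estimate of intact transmission.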